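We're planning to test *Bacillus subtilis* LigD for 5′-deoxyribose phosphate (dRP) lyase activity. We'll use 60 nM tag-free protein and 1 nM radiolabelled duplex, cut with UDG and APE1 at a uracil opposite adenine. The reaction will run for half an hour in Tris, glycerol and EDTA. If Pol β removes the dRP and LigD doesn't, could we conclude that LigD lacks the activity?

No, because your design makes an enzyme start partway through its normal work. Whatever went before may be what puts the participants into a productive arrangement, and a control that needs no such help won't reveal the loss. Protein purifiers meet this when a truncated enzyme works only if made alongside its partner, probably to avoid aggregation, while the full-length control works after simple mixing.

Pol β is your forgiving control, since it acts directly at the one-nucleotide gap. LigD shows release only after that gap is filled, apparently needing the upstream end flush with the downstream duplex. Your buffer prevents filling, so you would reject a real activity.

Although cleavage itself is metal-independent, this substrate calls for both metal and nucleotide. Leave out the EDTA, add about 0.6 mM MnCl₂, and compare no nucleotide with 10 µM dTTP or UTP, counting adenylated and sealed products as released too. If you want to stay metal-free, switch to a pre-filled nick carrying a dangling dRP.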